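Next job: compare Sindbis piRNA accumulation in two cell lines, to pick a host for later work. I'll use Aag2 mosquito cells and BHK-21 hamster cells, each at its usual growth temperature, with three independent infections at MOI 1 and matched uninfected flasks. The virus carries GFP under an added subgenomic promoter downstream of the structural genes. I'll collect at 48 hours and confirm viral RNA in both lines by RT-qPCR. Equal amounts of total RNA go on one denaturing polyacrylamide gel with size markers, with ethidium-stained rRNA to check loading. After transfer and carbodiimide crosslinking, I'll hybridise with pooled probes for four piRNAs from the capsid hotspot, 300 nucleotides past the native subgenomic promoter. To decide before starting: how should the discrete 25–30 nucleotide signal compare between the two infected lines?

I start with what each cell can do to the viral RNA. Aag2 cells express the PIWI proteins, including Piwi5 and Ago3, that process Sindbis RNA into piRNAs. BHK-21 cells support vigorous replication, but as mammalian fibroblasts they lack an active equivalent pathway, so abundant substrate should not yield piRNAs.

Could the GFP cassette create the signal? It adds another subgenomic transcript and may slow replication somewhat. However, it lies downstream of the structural genes, so its transcript does not contain the capsid hotspot. The probed sequence is in the genomic and native subgenomic RNAs, just as in untagged virus. The insert might modestly alter the amount of precursor, but I see no plausible way for it to create the capsid piRNAs or supply hamster cells with the missing machinery.

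Next I wonder whether the blot favours one line. Carbodiimide attaches small RNAs mainly through their 5′ phosphate, which piRNAs carry, and their 3′ methylation should not interfere with crosslinking or hybridisation. The probes do need to be complementary to the viral plus strand, from which these hotspot piRNAs derive. Ethidium staining should have little effect on detection and applies equally to all lanes.

Finally, BHK-21 cells at 37 °C may be badly damaged by 48 hours, and degraded viral RNA could hybridise. I would expect that to produce a smear or ladder extending beyond 25–30 nucleotides, which the markers and rRNA stain will help distinguish from a discrete product. It could raise background, but is unlikely to reproduce the mosquito pattern.

I expect a clear, discrete 25–30 nucleotide signal in infected Aag2 cells and no corresponding band in infected BHK-21 cells, even if those contain as much viral RNA or more. Both uninfected controls should be blank at that position. The comparison can go ahead as planned, with Aag2 the expected host for later piRNA work.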